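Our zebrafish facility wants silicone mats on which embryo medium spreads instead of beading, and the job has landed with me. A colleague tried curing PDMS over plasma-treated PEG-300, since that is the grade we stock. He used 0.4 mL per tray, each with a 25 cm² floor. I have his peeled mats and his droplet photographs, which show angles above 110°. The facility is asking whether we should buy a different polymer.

A droplet reports whichever material ends up outermost after peeling. Plasma forms a wrinkled skin on the liquid, and if that skin survives casting, it becomes the mat's face. Otherwise the droplet meets ordinary silicone.

His trays held a pool 160 μm deep, so I cannot blame the polymer yet. PEG-400 needs about 20–30 μm and fails above roughly 50 μm, probably because the wrinkles lose the support of the floor. That explanation is inferred, and I cannot assume the same limits for PEG-300.

I will therefore measure the skin's peak-to-valley height and run a depth series starting below half of it. Each tray gets Ar/O2 activation, an empty weighing and about 2.5 g of liquid. I will drain the trays under vacuum, tilted face down at 35°, for various times around an hour. Retained grams divided by density in g/cm³ and area in cm², times 10,000, gives micrometres.

Holding the plasma constant, I will look for unbroken matte skins and low angles across the rinsed mats. Any purchase can wait until then.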